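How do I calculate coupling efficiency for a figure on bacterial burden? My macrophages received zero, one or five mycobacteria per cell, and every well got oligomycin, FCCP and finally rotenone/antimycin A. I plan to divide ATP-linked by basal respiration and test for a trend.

Your denominator is produced by taking the end-of-run oxygen consumption away from baseline. At high burdens, FCCP followed by the inhibitors can lift that endpoint, even beyond baseline. Basal respiration shrinks while ATP-linked respiration stays put, so efficiency can exceed one or turn negative, creating a false trend.

Repeat each burden with extra wells given vehicle at the FCCP step. Their mean post-inhibitor minimum is that burden's background. Then use (last baseline − oligomycin minimum)/(last baseline − background). Evidence is sparse, so compare endpoints between the two sets to see which burdens need correcting.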